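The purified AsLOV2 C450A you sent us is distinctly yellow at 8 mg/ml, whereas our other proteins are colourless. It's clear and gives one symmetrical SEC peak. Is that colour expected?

Yes, it should be yellow. AsLOV2 binds a flavin cofactor, FMN, which absorbs blue light and is easily visible at 8 mg/ml. C450A prevents the normal light-induced adduct but retains the flavin, so it won't reversibly bleach like wild type. The clear solution and symmetrical SEC peak both suggest a healthy sample, so go ahead and use it.

There are two practical points:

1. FMN also absorbs at 280 nm, so a sequence-based extinction coefficient will overestimate the concentration. To measure flavin-loaded protein, dilute tenfold and read the peak near 447 nm, using roughly 13,000 to 14,000 per molar per centimetre.
2. Store aliquots in foil or amber tubes, because this mutant can generate reactive oxygen under prolonged bright light. Brief handling on the bench is fine.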